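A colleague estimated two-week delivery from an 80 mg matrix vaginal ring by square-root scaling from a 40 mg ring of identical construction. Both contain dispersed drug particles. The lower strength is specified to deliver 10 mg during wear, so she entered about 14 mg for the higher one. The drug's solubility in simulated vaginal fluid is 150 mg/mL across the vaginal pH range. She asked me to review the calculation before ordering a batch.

Release figures like these arise as drug diffuses through a growing depleted layer of polymer, giving roughly square-root dependence on loading. That relationship can fail when a poorly soluble drug saturates the vaginal fluid and caps delivery. Here, however, even 0.5 mL could dissolve 75 mg, several times the entire fortnight's dose. The fluid will stay far from saturation, and neither ring approaches depletion. Her usual scaling is appropriate: 10 × √(80/40) gives about 14 mg. She can order the batch on that estimate.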